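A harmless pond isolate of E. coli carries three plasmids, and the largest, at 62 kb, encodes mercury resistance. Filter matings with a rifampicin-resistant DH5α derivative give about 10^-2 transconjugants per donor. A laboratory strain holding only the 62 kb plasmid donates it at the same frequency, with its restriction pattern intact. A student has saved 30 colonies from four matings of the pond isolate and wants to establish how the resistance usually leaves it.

The usual approach types colonies from one recipient, and its flaw is that the recipient can determine which rare products are recovered. To see whether that matters here, consider how a colony arises.

If a gene must first join a conjugative plasmid, with frequency r, and that plasmid transfers with frequency c, the observed frequency is f ≈ rc. Several routes add together, each weighted by its recovery in that recipient. Near 10^-7 or below, rearrangements may supply every colony, so those weights can decide the answer. One would then divide the colonies among several recipients and re-mate each product from a common host to separate r from c.

Here, however, the unchanged plasmid transfers alone at 10^-2. Thus f/c ≈ 1, no rare step is needed, and one recipient suffices.

Go ahead and type the saved colonies for the gene and all three replicons, and compare digests with the donor's. A class of proportion p escapes n independent picks with probability (1−p)^n. Setting this to 0.05 gives n = ln(0.05)/ln(1−p), or 29 for 10%. Evidence for recipient effects is mixed, so test for them if a later donor transfers rarely.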